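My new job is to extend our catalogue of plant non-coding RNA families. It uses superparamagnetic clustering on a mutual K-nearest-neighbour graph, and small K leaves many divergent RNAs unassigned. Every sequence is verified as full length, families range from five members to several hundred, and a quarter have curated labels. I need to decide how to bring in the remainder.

Fragments would be most people's first concern, but these sequences are all complete.

What bothers me is that the control for reaching outliers acts on the whole collection. Turning up such a control reopens decisions that were already right. With proteins, reclustering at much larger K degrades established assignments, probably because added links obscure family boundaries. Those old members can contribute most of the new errors while the newcomers are mostly correct. For RNA that's only a suspicion, but if it holds I'd spoil good families and hold the divergent RNAs responsible.

So I'll compare a small-K and a large-K run, scoring shared, gained and lost RNAs separately. Damage should show as more errors in the shared set. If it does, I'll cluster at K=2, lock the terminal clusters, and carry forward only each one's most central member with the unassigned RNAs. I'll repeat at 6, 20, 64 and all neighbours, keeping earliest assignments and checking accuracy against the curated labels each time.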